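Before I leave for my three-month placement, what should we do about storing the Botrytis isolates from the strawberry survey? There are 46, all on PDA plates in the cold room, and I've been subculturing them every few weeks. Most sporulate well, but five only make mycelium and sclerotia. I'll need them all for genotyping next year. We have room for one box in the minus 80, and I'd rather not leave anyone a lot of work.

Freeze all 46 in glycerol at minus 80, and nobody will need to touch them. It also avoids the drift and mix-ups that come with subculturing. Two vials each makes 92, so use a 100-place box.

- For the 41 sporulators, flood 10 to 14 day old cultures with sterile 20% glycerol, rub gently, and freeze 1 mL of dense suspension per cryovial. Open one isolate at a time, because the conidia travel.
- For the other five, freeze five or six plugs from a growing colony edge per vial, covered in 20% glycerol. Also keep well-dried sclerotia over silica gel at 4 °C.
- For backup against freezer failure, put plugs of every isolate in sterile water in screw-cap tubes in the cold room.

Start about three weeks before leaving, so you can test recovery of all five non-sporulators and a handful of the rest. Keep the old plates until you're back. If time is short, sealed PDA slants at 4 °C will comfortably last three months.

If the isolates haven't been single-spored or hyphal-tipped, do that first if you can, or otherwise before genotyping, since field cultures can be mixed. You could also freeze a scrape of each pure culture at minus 20, ready for DNA extraction. Use freezer-proof labels and leave a box map with a colleague.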